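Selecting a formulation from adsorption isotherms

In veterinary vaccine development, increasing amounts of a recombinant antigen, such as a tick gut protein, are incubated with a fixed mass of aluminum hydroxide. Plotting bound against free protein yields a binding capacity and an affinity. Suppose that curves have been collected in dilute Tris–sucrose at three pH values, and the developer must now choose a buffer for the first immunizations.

The best isotherm need not identify the best vaccine. Alum in nearly salt-free buffer can adsorb very well yet be much less immunogenic than alum in near-physiological salt. Prepare a version containing 140 mM NaCl after all components are combined, and confirm that binding and epitopes survive. Adsorption of 70–80% is acceptable. Immunize at a fixed aluminum dose over a hundredfold antigen range, and let the antibody response decide. Because the effect has been little tested across antigens, run the low-salt version alongside to verify it.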